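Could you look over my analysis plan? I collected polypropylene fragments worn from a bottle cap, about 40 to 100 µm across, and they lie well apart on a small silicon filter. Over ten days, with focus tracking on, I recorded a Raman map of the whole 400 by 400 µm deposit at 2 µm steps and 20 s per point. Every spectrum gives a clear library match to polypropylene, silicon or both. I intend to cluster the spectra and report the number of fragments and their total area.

A map like this is built one spectrum at a time, and the polymer signal fades as the laser approaches a fragment's edge. With exposures of a fraction of a second, rims and even whole fragments can go unassigned, so counts and especially areas read low. Sizes are then better taken from a photograph.

You gave every point 20 s, however, and every spectrum is identifiable. Weak spectra are not dropping out, so go ahead with your plan.

1. Remove cosmic ray spikes, subtract the baselines and cluster the spectra.
2. Label each cluster from its mean spectrum, treating mixed boundary pixels by one consistent rule.
3. Count the connected polypropylene regions.
4. Multiply the number of polypropylene pixels by 4 µm² to obtain the total area.

Even your smallest fragments span about 20 steps, so their outlines are well sampled. Mapping performance differs between laboratories, and you can confirm yours by laying the result over the camera view when you prepare the figure. Report the values as measured, along with your acquisition settings.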